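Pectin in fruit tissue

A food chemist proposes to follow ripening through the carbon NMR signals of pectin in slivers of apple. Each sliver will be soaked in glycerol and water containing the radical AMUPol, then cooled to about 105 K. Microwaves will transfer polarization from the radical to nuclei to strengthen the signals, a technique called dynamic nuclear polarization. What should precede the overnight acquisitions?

Measure the gain on one soaked sliver first. Acquire otherwise identical carbon cross-polarization spectra with and without microwaves, and take the on/off intensity ratio of apple peaks that glycerol does not overlap.

Soaking cannot be taken on trust. It leaves previously frozen, dialyzed Aspergillus fumigatus mycelium unenhanced, although grinding that material in radical solution raises its signals some thirtyfold. Whether apple shares this behavior is unsettled, but it would waste those nights.

If the ratio is high, leave the tissue whole. If it is low, grind a matching sliver in the solution, measure again, and switch if the gain becomes sufficient.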